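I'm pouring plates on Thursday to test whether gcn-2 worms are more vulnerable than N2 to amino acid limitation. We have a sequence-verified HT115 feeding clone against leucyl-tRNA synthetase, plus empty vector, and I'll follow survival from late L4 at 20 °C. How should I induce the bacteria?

Most people would use 1 mM IPTG, but severe loss of an essential synthetase can kill both strains equally fast and conceal the mutant's sensitivity. Pilot 0.1, 0.25 and 1 mM first, initially matching plate IPTG to each culture. Pick a dose that costs N2 roughly 15–20% of its lifespan, then test both strains against identically induced empty vector. Few doses have been tested, so treat 0.25 mM as a first guess. Should both strains die early together, reduce induction before ruling out a role for gcn-2.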